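As the last gaps in an epithelial sheet close, its pull on the gel beneath can drop sharply. Cells given a MEK inhibitor keep a middling pull throughout, and nobody knows why. So the drug seems to weaken open sheets and strengthen closed ones, although only the controls changed. A relative number never tells you which side moved.

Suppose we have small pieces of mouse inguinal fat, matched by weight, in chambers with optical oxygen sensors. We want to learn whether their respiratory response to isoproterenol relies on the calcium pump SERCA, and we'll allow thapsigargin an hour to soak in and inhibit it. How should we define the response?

Any definition compares two states, and our drug can touch both. Resting tissue stands where the control sheet stood, as the side we're tempted to think fixed. The resemblance is purely one of arithmetic. In cultured UCP1-knockout brown adipocytes, thapsigargin can lift the resting rate beneath an unchanged peak. If our tissue does that, counting from the post-drug rate will invent inhibition.

To find out, plot three absolute rates for drug and vehicle: before treatment, after the hour, and at the agonist peak. Define the response as the third minus the first, with no subtraction of inhibitor-only samples. Only a fall in that quantity, in viable tissue, argues for SERCA.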